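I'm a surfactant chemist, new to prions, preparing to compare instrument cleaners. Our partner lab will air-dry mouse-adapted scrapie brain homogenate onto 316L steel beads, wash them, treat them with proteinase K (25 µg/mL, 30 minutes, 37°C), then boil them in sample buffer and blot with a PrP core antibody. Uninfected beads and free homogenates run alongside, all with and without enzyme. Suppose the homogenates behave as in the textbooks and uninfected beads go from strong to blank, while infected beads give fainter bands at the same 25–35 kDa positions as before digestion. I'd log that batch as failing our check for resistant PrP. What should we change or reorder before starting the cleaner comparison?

The textbook signature of resistant PrP has two parts: signal survives proteinase K, and the bands move down because the exposed N terminus is trimmed. The infected beads would show only the first, so the issue is whether the missing shift means failed digestion.

Inactive enzyme is ruled out by the free homogenates. General protection of dried protein by steel is also unlikely, since uninfected beads go from strong to blank. The same control argues against antibody cross-reaction with the enzyme, which runs near 29 kDa. Infected brain does contain more total PrP, so a little undigested normal protein is possible, but complete loss of a strong control signal makes that a weaker explanation.

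That leaves the reference for band position. The expected shift comes from aggregates in suspension, whereas these have been dried onto metal before meeting the enzyme. Adsorption and packing could shield their N termini while leaving normal PrP digestible. Molecules that survive would then be released at full length on boiling, and any trimmed ones might detach and be lost with the digestion liquid. Fainter, unshifted bands are therefore plausible for real resistant PrP on steel, although this mechanism is an inference.

The batch probably should not be failed, and nothing needs reordering. Change the acceptance criterion to signal that survives digestion on infected beads while matched uninfected beads go blank, requiring the shift only for free homogenate. Before comparing cleaners, confirm once that uninfected beads loaded to a similar starting PrP signal still clear completely. During the comparison, keep the undigested lanes, because a cleaner could make PrP easier to digest without removing it.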